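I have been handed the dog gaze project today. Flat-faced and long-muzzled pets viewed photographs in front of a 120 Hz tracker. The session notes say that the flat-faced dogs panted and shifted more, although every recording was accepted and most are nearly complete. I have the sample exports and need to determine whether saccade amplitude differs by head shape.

I wonder whether panting interrupted tracking. Saccades span so few samples that even sparse gaps could make them look smaller. Head shape may cause the panting, but I would still be measuring camera failure.

I will calculate percent invalid samples per dog, check that the groups overlap, and fit `amplitude ~ head_shape + age + sex` with and without that percentage as a continuous term. Both estimates go in my report with confidence intervals. If the difference vanishes, I can only say that I cannot disentangle it from tracking quality.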